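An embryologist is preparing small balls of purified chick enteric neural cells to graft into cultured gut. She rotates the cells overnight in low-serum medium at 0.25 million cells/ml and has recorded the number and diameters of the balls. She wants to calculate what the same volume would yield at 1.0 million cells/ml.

With negligible division, volume V at concentration C contributes fCV cells, where f is the fraction incorporated. N balls of diameter d, packed at p cells per unit volume, contain Np(π/6)mean(d³) cells. Equating these at fixed V and p gives:

N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³).

Predicting fourfold yield assumes unchanged size, but crowded quail suspensions tend to make smaller balls. A hypothetical 20% diameter reduction gives nearly eightfold yield at equal incorporation. Chick cells may differ, so measure d and f at both concentrations before planning grafts.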